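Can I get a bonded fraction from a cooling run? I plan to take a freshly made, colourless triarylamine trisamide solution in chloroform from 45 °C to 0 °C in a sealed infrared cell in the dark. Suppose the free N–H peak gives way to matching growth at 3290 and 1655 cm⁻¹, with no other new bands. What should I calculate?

The standard calculation is α = 1 − A/A₀, and its weakness is that it counts any lost free N–H absorbance as bonding. That matters when light oxidises these molecules, producing bands near 3200 and 1566 cm⁻¹ and leaving α as only a ceiling. Your fresh sample stays dark, however, and the growth you describe belongs to ordinary stacks. Take A as the free N–H area at each temperature and A₀ as the fully dissociated area at equal concentration and path length. Report α directly as your bonded fraction.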